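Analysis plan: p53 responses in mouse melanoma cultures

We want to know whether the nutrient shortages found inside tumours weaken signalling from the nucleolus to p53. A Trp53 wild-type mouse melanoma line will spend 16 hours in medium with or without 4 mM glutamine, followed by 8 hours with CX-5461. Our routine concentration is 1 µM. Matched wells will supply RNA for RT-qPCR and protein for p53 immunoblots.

The first analysis will establish which concentration works without glutamine. In deprived cells, 1 µM can fail even to lower pre-rRNA, so flat p53 could mean that the pathway was never challenged. Synthesis of the MDM2 inhibitors uL5 and uL18 continues under these conditions, and the cause of the resistance is unknown.

1. Each medium will receive vehicle and 1, 3 and 10 µM drug.
2. Pre-rRNA, assayed at the mouse 5′ external transcribed spacer, and p53 will be expressed relative to vehicle in the same medium.
3. The working dose will be the lowest that both reduces pre-rRNA and raises p53.
4. If neither moves, we will suspect inadequate dosing. Only a pre-rRNA fall with flat p53 will prompt downstream work, beginning with an MDM2 inhibitor as a positive control.

About 10 µM may restore both responses, but that figure comes from colorectal cultures and may not transfer to mouse melanoma. Because CX-5461 also targets topoisomerase II, we will check γH2AX and dependence on uL5/uL18 before attributing any rescue to nucleolar stress.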